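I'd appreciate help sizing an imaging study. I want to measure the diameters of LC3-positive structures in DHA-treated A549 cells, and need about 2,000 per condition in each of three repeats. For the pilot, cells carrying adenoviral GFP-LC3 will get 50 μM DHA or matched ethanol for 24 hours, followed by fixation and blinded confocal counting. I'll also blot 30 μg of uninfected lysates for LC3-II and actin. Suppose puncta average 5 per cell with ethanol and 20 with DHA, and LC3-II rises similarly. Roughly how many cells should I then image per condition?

I'm counting spots where GFP-LC3 is concentrated above the cytoplasmic background, so I first need to know whether those spots are the structures to be measured. Overexpressed GFP-LC3 can form aggregates, and adenoviral infection can itself affect autophagy. If DHA merely made the reporter clump, though, I'd expect more puncta with little change in endogenous LC3-II in uninfected cells. A similar rise on that blot argues that most of the extra spots reflect membrane-bound LC3. A minority of aggregates would change the required cell number only modestly.

I also wonder whether DHA creates more structures or slows their lysosomal clearance. With no increase in autophagosome formation at all, blocked clearance could raise both puncta and LC3-II just as described. That would matter for a claim that DHA activates autophagy, but it doesn't affect this calculation. An LC3-positive structure is available to measure whichever way it accumulated. Likewise, GFP fades in acidic compartments, but those hidden structures are already missing from the pilot count, so the yield should carry over if the reporter, fixation and imaging stay the same.

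Dividing 2,000 by 5 and by 20, I get about 400 ethanol-treated cells and 100 DHA-treated cells per repeat, or 1,200 and 300 across all three repeats. I'd aim for roughly 500 and 125 GFP-positive cells per repeat to allow for overlapping or poorly defined puncta, using the same cell selection and the same single-plane or stack acquisition as in the pilot.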